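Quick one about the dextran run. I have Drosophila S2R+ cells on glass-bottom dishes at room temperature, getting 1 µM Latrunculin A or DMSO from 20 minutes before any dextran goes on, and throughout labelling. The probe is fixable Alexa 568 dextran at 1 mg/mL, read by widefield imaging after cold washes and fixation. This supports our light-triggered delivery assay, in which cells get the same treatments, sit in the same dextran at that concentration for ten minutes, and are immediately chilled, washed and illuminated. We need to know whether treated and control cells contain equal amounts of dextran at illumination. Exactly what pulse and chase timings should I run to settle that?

The quantity that matters is the dextran present when the light comes on, so the control has to reproduce the history of the cells up to that moment. They spend twenty minutes in drug or vehicle, then ten in dextran with treatment continuing. During those ten minutes, probe enters, moves between endosomes and partly returns to the medium. Latrunculin could alter any of these steps, but their net result is precisely what the delivery assay inherits.

A shorter pulse would better isolate the entry rate, which is not the question. A longer one could let an early difference disappear as loading approaches a plateau. A chase would allow recycling and maturation that the illuminated cells never undergo. None would improve the comparison.

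Chilling then largely stops traffic, and the washes remove free probe. Drug washout at that point matters little because the cells are cold. Some surface dextran may persist and some rounded cells may detach, but the delivery assay uses chilling and washing too, so matched handling samples the same surviving population. Room temperature is appropriate for these cells, and the probe concentration already matches.

Fixation is the one added step, and a fixable dextran is designed to survive it. Alexa 568 is also largely insensitive to endosomal pH. The remaining issue is optical: latrunculin changes cell shape, so the same amount of dye in a smaller footprint can look brighter per pixel in widefield images. Total signal per cell is the relevant measure.

Run a ten-minute pulse with no chase, after the twenty-minute pretreatment and with drug or DMSO present throughout labelling. Chill and wash immediately, exactly as in the delivery assay, and fix at the point you would illuminate. Compare background-subtracted integrated fluorescence per cell. I am confident these are the right timings.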